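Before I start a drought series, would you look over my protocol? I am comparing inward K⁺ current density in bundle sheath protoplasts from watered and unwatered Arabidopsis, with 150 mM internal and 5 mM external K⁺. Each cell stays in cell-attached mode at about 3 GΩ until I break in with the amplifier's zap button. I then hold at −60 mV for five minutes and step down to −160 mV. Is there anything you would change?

Your holding potential can stay as it is. The thing to check with Arabidopsis leaf protoplasts is the order of sealing and break-in. When they slip into whole-cell mode with no gigaseal yet established, negative holding often leads to a swelling inward current and loss of the cell. One laboratory's experience then favors settling and resting at 0 mV. Your cells maintain 3 GΩ until you deliberately open them, so that circumstance is absent.

Go ahead at −60 mV. After the five minutes of equilibration, note capacitance and series resistance, compensate as usual, and confirm that the baseline is steady. Run the steps, leaving enough time for the current to recover between them, and recheck series resistance at the end. Correct the voltages for the liquid junction potential and divide the currents by capacitance to obtain densities. Use identical timing and acceptance criteria for watered and unwatered plants, and sample several plants per group so that the comparison reflects the treatment.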